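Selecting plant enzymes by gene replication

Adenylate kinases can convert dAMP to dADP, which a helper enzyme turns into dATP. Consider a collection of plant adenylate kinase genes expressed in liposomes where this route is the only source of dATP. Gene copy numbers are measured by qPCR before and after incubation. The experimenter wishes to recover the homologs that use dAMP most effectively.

Most people would first choose a familiar expression membrane and load one gene per liposome. This isolates the genes, yet their charged products may still escape and help weak competitors replicate. A better starting membrane contains about 30 mol% cholesterol, which packs lipids more tightly. Because protection is partial and has little testing across enzymes, measure it. Encapsulate active and inactive controls separately, then incubate each alone and in an equal mixture, with DNase outside. Inactive DNA that amplifies better beside producers indicates cross-feeding. Repeat without cholesterol, and choose the membrane giving the strongest enrichment with sufficient recoverable DNA.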